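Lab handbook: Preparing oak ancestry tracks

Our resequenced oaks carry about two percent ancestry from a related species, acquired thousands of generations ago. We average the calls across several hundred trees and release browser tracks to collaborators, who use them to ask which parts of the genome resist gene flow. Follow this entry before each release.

1. Run several callers, saving posterior means and thresholded calls, because extra trees cannot reveal tracts that a caller always misses.
2. Grid the tracks evenly and correlate their maximal overlap Haar wavelet coefficients by scale, since ordinary windows blend scales. Anticipate weak agreement at tens to hundreds of kilobases.
3. Release the scales that agree. These may start at several megabases, but measure this, because no universal cutoff exists.
4. Correlate each track with recombination by scale. Flag negative fine-scale values, because easier detection in low-recombination regions can reverse the sign, depending on caller and threshold.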